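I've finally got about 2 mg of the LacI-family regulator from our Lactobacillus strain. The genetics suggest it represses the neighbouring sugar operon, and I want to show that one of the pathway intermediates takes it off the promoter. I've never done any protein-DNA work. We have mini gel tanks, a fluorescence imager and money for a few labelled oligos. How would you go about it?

I'd use a fluorescent gel shift, first establishing binding and then adding the intermediates. Your 2 mg is plenty, so freeze it in small aliquots.

1. Look near the promoter for a 14 to 20 bp inverted repeat. Order a 35 to 40 bp duplex covering it, with Cy5 (or whatever your imager reads) on one strand. If no site stands out, amplify the intergenic region with a labelled primer.
2. Mix 5 nM probe with 0 to 1 µM protein in 20 µL of 20 mM Tris pH 7.5, 75 mM KCl, 1 mM DTT, 5% glycerol, 0.1 mg/mL BSA and 100 ng poly(dI-dC). Incubate for 20 minutes.
3. Load without dye on a pre-run 6% native polyacrylamide gel in 0.5x TBE. Run cold at 100 V for about 45 minutes and image wet, including the wells.
4. Check that a 100-fold excess of unlabelled operator competes and a mutated version doesn't.
5. Using just enough protein to shift about 80%, add each neutralised intermediate at 0.01 to 10 mM, with an unrelated sugar or sugar phosphate as control. The inducer should restore free probe as the shifted band fades. If that band holds steady while the wells clear or total lane signal rises, the compound may just be preventing precipitation, so compare affinities in spun samples by fluorescence anisotropy before claiming release.

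If nothing releases it, switch to Tris-glycine, since borate complexes sugars, and put the candidate in the gel and running buffer. A thermal shift assay is a cheap way to shortlist many candidates.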